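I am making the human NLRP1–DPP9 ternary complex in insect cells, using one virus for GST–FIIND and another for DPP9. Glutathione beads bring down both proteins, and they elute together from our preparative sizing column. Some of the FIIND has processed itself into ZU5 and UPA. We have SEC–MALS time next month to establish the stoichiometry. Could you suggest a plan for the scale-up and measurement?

Before scaling up, add a third virus that supplies free UPA. The ternary complex contains DPP9, a whole FIIND, and a second UPA whose N-terminus enters the active site. Your gel shows cleavage, but in solution ZU5 and UPA remain one very stable particle. Cells normally free UPA by degrading NLRP1's N-terminal portion, so improving cleavage will not help.

Your observations so far could reflect binary binding alone, which exchanges quickly and has a Kd of roughly 2–4 µM. Occupancy is F/(Kd + F), where F is free FIIND. If the analytical column dilutes F to 0.5 µM, only about 15% of sites stay filled, and you will essentially weigh bare DPP9.

I would proceed as follows.

1. Build SUMO–UPA with SUMO immediately before residue 1213. Leave out any linker, so that the insect cells' SUMO proteases generate the authentic N-terminus.
2. Use protease-cleavable GST–FIIND spanning residues 1064–1376, preferably with M1184V to keep it monomeric. Wild type works, but its largely uncleaved oligomers carry some DPP9 along.
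3. Coinfect with these two viruses and your DPP9 virus. Grow a parallel culture without SUMO–UPA.
4. Purify each through GST capture, tag removal, and gel filtration, leaving the void and oligomers out of your pools.
5. Inject each pool for SEC–MALS at 0.5–1 mg/ml. The three-virus material should give a double peak, whose parts need separate fits.
6. Assign masses using 200 kDa for DPP9 dimer, 35 for FIIND, and 18 for UPA. A value of 190–200 kDa means DPP9 alone. A leading peak of 250–265 kDa fits one FIIND plus one UPA per dimer, whereas loading both protomers would give about 306 kDa.

Other groups have had mixed outcomes, so let your parallel culture test whether the heavier peak really requires extra UPA. Treat the stoichiometry as provisional, because the peaks overlap and occupancy can change with concentration.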